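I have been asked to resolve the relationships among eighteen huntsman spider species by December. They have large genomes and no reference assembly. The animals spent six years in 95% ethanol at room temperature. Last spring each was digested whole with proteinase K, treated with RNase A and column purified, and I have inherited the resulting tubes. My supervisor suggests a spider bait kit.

First I check what material remains, and it is purified DNA. Had intact spiders still been sitting in strong ethanol, I would have tried TRIzol extraction and amplified cDNA sequencing, because years on a shelf can leave enough RNA for thousands of genes. But these bodies were consumed and their RNA deliberately digested, so there is no transcriptome to overlook.

Capture is the sensible choice. I will measure DNA concentration and fragment size, build indexed libraries, hybridize them to the baits, and sequence. Then I will align the recovered loci and infer the tree.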